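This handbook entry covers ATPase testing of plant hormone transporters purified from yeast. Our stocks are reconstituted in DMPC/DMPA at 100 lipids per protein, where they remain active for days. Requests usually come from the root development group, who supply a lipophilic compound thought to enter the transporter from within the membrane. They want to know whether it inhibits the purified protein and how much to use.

1. Prepare a second batch in lipids resembling the transporter's own plant membrane, also at 100 lipids per protein. Our stock mixture may preserve activity yet conceal inhibition, so a negative result at tenfold excess settles little.

2. Titrate both batches from equimolar to at least 300-fold. The required dose can differ about thirtyfold between lipids, and a shorter series could miss the response. Evidence for that size is narrow and bacterial, so let your own curves decide.

3. Preincubate for one hour at room temperature, and divide each rate by that batch's solvent control, because lipids can alter basal turnover.

4. Calculate maximum membrane loading as R/(R + 100), where R is compound per protein. At 300-fold it is 75%, so apparent inhibition could reflect aggregation or bilayer damage.

5. If potency differs, compare drug-to-chain NOESY cross peaks in protein-free vesicles under magic-angle spinning. Weaker peaks support poorer penetration without proving it.

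6. Choose the mixture that responds at a low dose, confirm its basal activity, and report lipids and dose together, since the dose may not transfer.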